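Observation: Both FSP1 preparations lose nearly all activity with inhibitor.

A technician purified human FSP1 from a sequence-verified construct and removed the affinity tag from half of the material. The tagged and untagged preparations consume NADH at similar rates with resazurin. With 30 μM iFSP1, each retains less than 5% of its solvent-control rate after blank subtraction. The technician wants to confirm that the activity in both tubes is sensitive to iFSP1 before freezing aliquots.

Accept the result and freeze the aliquots. A 30 μM dose causes confusion when it is used to separate human from mouse FSP1, because purified mouse enzyme is also substantially inhibited despite resisting iFSP1 in cells. That comparison needs calibrated curves and a dose near 2 μM.

Both of these preparations come from one verified human construct, and neither is expected to resist. With a human IC50 of roughly 0.33 μM, almost complete inhibition is the correct outcome. Record both as iFSP1-sensitive. The single high dose answers the question without further titration.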